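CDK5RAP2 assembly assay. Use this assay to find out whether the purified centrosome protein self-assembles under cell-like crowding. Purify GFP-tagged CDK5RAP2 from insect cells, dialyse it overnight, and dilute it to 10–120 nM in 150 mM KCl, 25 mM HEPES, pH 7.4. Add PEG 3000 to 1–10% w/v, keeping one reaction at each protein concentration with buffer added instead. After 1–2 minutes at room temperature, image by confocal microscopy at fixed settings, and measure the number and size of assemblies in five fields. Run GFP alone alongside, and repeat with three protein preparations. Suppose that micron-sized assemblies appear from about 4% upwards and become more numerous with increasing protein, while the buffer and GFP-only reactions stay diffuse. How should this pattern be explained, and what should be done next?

If this experiment led to a wrong conclusion despite clean controls, the likeliest source would be the choice of a single crowder. The buffer reaction shows that PEG is needed, and GFP alone shows that the tag is insufficient, but neither reveals how PEG acts. PEG can contact hydrophobic surfaces and alter hydration as well as exclude volume, so the assemblies could reflect its particular chemistry.

For that to overturn the interpretation, those contacts would have to supply most of the driving force. PEG 3000 at 4% is about 13 mM, and its coils already occupy an appreciable fraction of the solution. CDK5RAP2 is a large, elongated, coiled-coil scaffold, so even modest depletion attraction, summed over long contacts, can stabilise its self-association. PEG is also generally excluded from protein surfaces, and chains this short are poor bridges. A threshold at a few percent, with more assemblies at higher protein concentration, is what ordinary crowding predicts. PEG chemistry may shift that threshold, but is unlikely to create the whole effect.

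A second possibility is that PEG merely collects protein damaged during purification or dialysis. Diffuse buffer reactions argue against large existing aggregates, although they cannot exclude small ones. Assembly at nanomolar concentrations in physiological salt, by a protein whose normal role is to build a scaffold, makes damage the less likely explanation.

The pattern is best read as concentration-dependent self-assembly of CDK5RAP2 promoted by crowding. The next step is to map the threshold and titrate an unrelated crowder such as dextran or Ficoll, which should also produce assemblies, although possibly at a higher weight percentage. Dilution and photobleaching would then establish reversibility and whether the material is liquid or solid, while oligomerisation mutants and recruitment of gamma-tubulin complexes would test its relevance to the centrosome.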